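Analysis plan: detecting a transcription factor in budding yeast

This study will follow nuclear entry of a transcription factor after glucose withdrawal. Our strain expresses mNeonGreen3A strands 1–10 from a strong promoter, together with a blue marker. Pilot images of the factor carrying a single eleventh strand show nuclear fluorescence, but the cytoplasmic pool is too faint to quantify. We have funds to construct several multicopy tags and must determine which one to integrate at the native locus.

Candidates. The unmodified four-copy tag will serve as the control. We expect it to offer little over one copy, even with surplus partner, because its strands probably associate with each other. In all test designs, every repeat will lack the native terminal aspartate and methionine pair. We will cross two endings, one or two added aspartates, with two choices at position 12, phenylalanine or tyrosine. All constructs will keep five-residue glycine-serine spacers and be fused to H2B, with a red reference translated from the same transcript.

Primary comparison. Designs will be ranked as four-copy arrays, because interference between repeats cannot appear in single tags. The endpoint, B, will be the median green-to-red ratio among blue-positive cells.

Secondary measures. We will report B(4)/B(1) and brightness relative to intact mNeonGreen3A, so that a dim single copy cannot pass for successful amplification. Altered emission or aggregation at high expression will exclude a design.

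Limitations. Self-association has not been shown directly, and edits useful in human cells may not help in yeast. We will integrate a redesigned array only if it outshines the control in our strain.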